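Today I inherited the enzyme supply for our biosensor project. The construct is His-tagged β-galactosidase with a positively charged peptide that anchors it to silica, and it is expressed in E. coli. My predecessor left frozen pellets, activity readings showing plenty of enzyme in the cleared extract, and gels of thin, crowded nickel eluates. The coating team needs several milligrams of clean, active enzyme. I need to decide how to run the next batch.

Ordinarily I would digest the nucleic acids, spin and load as fast as possible, but that assumes soluble enzyme will bind. With a cationic peptide attached, much of it may be leaving in the flow-through and wash. A masked tag could explain that, though the cause is unproven.

The change that matters most is a long exposure to the mild detergent sarkosyl (N-lauroylsarcosine) before clarification. I will proceed as follows.

1. I will lyse in 40 mM Tris pH 8.0 and 500 mM NaCl with EDTA-free protease inhibitors, and set aside half for ordinary purification.
2. To nine volumes of the remaining unspun lysate, I will add one volume of 2% sarkosyl in the same buffer, making 0.2%.
3. I will mix this gently at room temperature for 15–18 hours. Colder or shorter treatment has not been validated.
4. I will spin at 15,000 × g for 45 minutes at 4°C, then filter through 0.45 µm and 0.22 µm membranes.
5. I will load the nickel column, wash with Tris and salt buffer, and run a linear gradient into that buffer containing 500 mM imidazole and 0.2% sarkosyl.
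6. I will dialyze into detergent-free 166 mM sodium bicarbonate pH 8.0.

The evidence spans only a few scaffolds, so my untreated half matters. I will blot the flow-through and wash from both runs and calculate each yield as total eluted protein times fractional purity. This tests the whole treatment, without separating detergent from incubation time.

The enzyme should stay folded, but sarkosyl slightly alters conformation while present. I will therefore measure activity per mole after dialysis and look for aggregates by dynamic light scattering. If I see clipping, I will try a shorter or colder incubation and recheck capture.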